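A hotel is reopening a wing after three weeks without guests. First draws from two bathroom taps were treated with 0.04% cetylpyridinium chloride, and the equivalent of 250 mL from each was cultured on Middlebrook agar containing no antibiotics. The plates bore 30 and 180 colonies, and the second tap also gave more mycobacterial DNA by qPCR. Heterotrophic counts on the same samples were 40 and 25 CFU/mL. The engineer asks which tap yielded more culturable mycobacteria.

Colonies on these plates come from two populations: mycobacteria that withstand the treatment, and other organisms that slip through it. Call their starting concentrations m and b, and the fractions that survive and grow r and q. Plating a volume V gives an expected count of

N = V(rm + qb).

Thus N/V estimates the recovered mycobacteria, rm, whenever qb is comparatively small. The treatment keeps q low, so trouble comes when b is large, as in stagnant water carrying thousands of heterotrophs per milliliter. There N/V can be ten times too high even with supportive qPCR, and it must be multiplied by the fraction of isolates identified as mycobacteria.

The hotel's heterotrophic counts are 40 and 25 CFU/mL. Although no exact boundary has been established, both lie about a hundredfold below that range. The closure has left no heavy background, and direct division is appropriate.

The first tap gives 30/0.250 = 120 CFU/L, and the second gives 180/0.250 = 720 CFU/L. Report these as presumptive counts with routine colony confirmation. The second tap yielded about six times as much.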